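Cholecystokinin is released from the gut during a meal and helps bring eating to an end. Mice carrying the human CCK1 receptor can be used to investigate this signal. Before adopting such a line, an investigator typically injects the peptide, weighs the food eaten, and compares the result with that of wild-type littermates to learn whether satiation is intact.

Feeding suppression grows with dose and then levels off. A less sensitive receptor needs more peptide to reach this plateau, but once there it looks normal. Matching responses to a generous dose of the natural hormone therefore say little about sensitivity.

Titrate downward in littermates to the smallest reliably effective dose. Compare genotypes with vehicle, this dose, and five times more of the same peptide, testing the genotype-by-dose interaction. A weak response that recovers at the higher dose indicates lost potency. If all treated groups reach the plateau, repeat with less.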